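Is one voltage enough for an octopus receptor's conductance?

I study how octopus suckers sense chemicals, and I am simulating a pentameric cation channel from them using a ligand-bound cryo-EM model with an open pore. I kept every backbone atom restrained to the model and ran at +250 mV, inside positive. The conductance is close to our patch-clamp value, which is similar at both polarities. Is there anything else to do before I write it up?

You tested only outward flow, with the extracellular domain frozen. Incoming cations may depend on side openings between subunits, which cryo-EM models can leave constricted despite an open pore. Your inward conductance could be severalfold low without this run revealing it.

Let those openings adjust through about four 1 µs simulations without a field or backbone restraints. Prepare them with a 5 ns hold at 5 kcal/mol/Å², a 20 ns taper and 25 ns of free equilibration. Tether the ligand weakly, around 0.25 kcal/mol/Å².

After domain RMSDs, hydration and opening sizes stabilize, select two or more representative frames whose pores remain wet, without knowing their currents. Reapply 5 kcal/mol/Å² using each frame as its own target. Run these and your original model at 0, ±100 and ±250 mV, at least three times for 150 ns, dividing voltage by box height for the field.

Obtain current from net charge per time, and compare each direction's slope with your patches. Evidence that this transfers between receptors is lacking, and your outward agreement may worsen, so report both directions.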